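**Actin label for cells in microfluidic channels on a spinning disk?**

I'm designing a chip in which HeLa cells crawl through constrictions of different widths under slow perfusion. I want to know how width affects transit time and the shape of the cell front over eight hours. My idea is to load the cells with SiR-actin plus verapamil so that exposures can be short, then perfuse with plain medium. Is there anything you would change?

SiR-actin with verapamil is the standard way to get a bright signal, but it deforms HeLa cells without any help from a constriction. The combination produces actin aggregates and extensive blebbing as early as an hour in. You could easily read those blebs as a response to squeezing. Dropping verapamil isn't enough, since 100 nM SiR-actin alone causes both within six hours, and 500 nM slows migration too, which would affect your transit times.

Swap it for SiR-XActin, which largely avoids these problems in HeLa and doesn't significantly alter migration. It also labels about five times faster, and more evenly.

Change the perfusion as well. SiR-XActin binds weakly, so running plain medium through the chip would wash your signal away. Nor would I count on a pulse and wash to make SiR-actin harmless, as that is unsettled.

For your eight-hour run, incubate the cells in 1 µM SiR-XActin for about two hours with no verapamil. Skip the wash, use the laser line nearest 652 nm, and fill the perfusion reservoir with medium containing the same 1 µM.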